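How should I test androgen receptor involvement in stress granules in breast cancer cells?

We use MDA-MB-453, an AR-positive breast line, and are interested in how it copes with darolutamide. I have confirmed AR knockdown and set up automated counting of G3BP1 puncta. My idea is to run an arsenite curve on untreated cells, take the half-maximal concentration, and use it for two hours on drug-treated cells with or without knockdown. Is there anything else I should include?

Accepted answer: Change how you choose the dose, and shorten the exposure. AR antagonists can make cells assemble granules at arsenite concentrations that otherwise do nothing, so a half-maximal dose from untreated cells overshoots. In prostate cells, the useful level is near 20 µM, and AR's contribution is undetectable above roughly 100 µM. Knockdown cells also catch up, so at two hours your groups would probably look alike even at the right dose.

Begin by calibrating with the drug present. Expose control-siRNA cells to antagonist or vehicle for 24 hours, including 10 µM enzalutamide as a reference beside your darolutamide. Follow with 60 minutes of sodium arsenite at 0, 10, 20, 50 and 100 µM. Select the lowest concentration that yields obvious granules with antagonist and leaves vehicle wells at background. Verify that the antagonist does nothing by itself, and reduce the arsenite if it acts alone. This choice matters more than any other.

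Next, put knockdown and control cells through the same pretreatments and the selected dose. Fix separate wells after 30, 60 and 75 minutes, adjusting to the pace of your controls. Compare the percentage of positive cells in the antagonist-plus-arsenite wells. Look for an early gap that closes around the last time point, and describe it as slower assembly, since it does not show that AR is required.

Then check the interpretation. A few 500 µM wells will show whether both groups remain capable of forming granules. Make sure that knockdown has not altered G3BP1, CAPRIN1, YB-1 or YTHDF3, and reproduce the lag with another siRNA. Also try an AR protein degrader, confirming that the mRNA persists. If only siRNA causes the lag, the transcript may be what contributes.

These settings derive from a single prostate line and siRNA and may not transfer to yours. Your first plate will tell you whether sensitization occurs at all.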